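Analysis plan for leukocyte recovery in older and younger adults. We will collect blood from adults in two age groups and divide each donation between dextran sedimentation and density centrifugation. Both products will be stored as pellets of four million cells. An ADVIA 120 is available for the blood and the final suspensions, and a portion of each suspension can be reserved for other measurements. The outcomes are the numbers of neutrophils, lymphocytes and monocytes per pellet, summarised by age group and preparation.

The important detail is that these cells will have been isolated before reaching an analyser that identifies them by myeloperoxidase. Both procedures cause neutrophils to release that enzyme, however gently they are performed. Some will consequently fall within the monocyte gate, and a staining change could be mistaken for monocyte enrichment. Automated differentials of suspensions will therefore be excluded from all outcomes, regardless of flags.

1. Donor values will come from a count and differential on fresh blood, before separation reagents are added.
2. Isolation will follow a fixed timetable with minimal centrifugation, identical for both age groups.
3. Suspension concentration will be the total from the baso channel, which measures nuclear properties and is unaffected by the enzyme loss. Aliquot volume will equal four million divided by this concentration.
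4. Composition will be measured by flow cytometry with lineage markers. A stained cytospin will be the fallback, although a 400-cell count leaves about ±2.3 percentage points of uncertainty around a 6% fraction.
5. Each outcome will equal the measured fraction multiplied by four million. The dataset will identify the method behind every value, and group summaries will use these values.

Whole-blood fractions will never stand in for density-separated products. They may be substituted for dextran products only if they agree adequately with flow in the first donors, since substitution presumes equal recovery of all cell types.

For quality control, we will view each suspension's plots beside those of its source blood. Leftward movement of neutrophils in the peroxidase plot with a stable baso pattern will be recorded as degranulation. We will also confirm that the baso polymorphonuclear fraction approximates neutrophils plus eosinophils. That channel cannot distinguish monocytes from lymphocytes, so it cannot replace flow.

No correction factor will be applied, because the supporting evidence comes from one laboratory and provides no misclassification rate.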